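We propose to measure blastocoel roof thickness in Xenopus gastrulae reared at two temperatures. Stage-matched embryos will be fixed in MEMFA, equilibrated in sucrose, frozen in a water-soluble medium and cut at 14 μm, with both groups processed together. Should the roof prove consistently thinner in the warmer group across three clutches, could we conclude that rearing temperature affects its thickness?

Reviewer's comment: Sectioning a small, densely packed specimen raises the question of whether its processing liquids have time to replace one another. Any that lingers may exclude the embedding medium. That is probably why yolky embryos destined for paraffin are reported to cut better after 12–16 hours in xylene, since brief clearing could leave alcohol that keeps wax out.

That problem requires an alcohol to remove and a wax to admit, and these frozen specimens meet neither. Overnight clearing has no place here. Proceed as written, measuring sections through the animal pole as usual. A consistent difference would support an effect of rearing temperature.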